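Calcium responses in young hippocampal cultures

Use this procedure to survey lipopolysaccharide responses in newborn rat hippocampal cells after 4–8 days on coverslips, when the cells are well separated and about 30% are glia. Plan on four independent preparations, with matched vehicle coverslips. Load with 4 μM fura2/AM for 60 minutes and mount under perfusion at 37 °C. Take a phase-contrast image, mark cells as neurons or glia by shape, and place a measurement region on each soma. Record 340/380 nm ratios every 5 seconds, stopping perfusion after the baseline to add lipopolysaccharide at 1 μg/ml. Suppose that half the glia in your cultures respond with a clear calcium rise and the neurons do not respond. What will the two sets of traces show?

Let's draw a neuron and a glial cell, put a region on each soma, and ask whose light each region collects. Fura-2 loads both, so a neuron lying on a responding glial sheet could appear to respond itself. For that to matter, glial cytoplasm would have to supply a sizeable share of the fluorescence in the neuronal region. Here we have young cultures, well-separated cells and only about 30% glia. An occasional process may cross a region, but it will contribute little beside a thick neuronal soma.

Next we ask whether shape gives us the right labels. Out of 100 cells, we expect about 70 neurons, 15 responding glia and 15 silent glia. If we mistook one glial cell in ten for a neuron, only about 2% of our apparent neurons would respond. To reach even 10%, we would need to mislabel over half the glia. That is unlikely when we can see each outline and distinguish rounded, phase-bright neurons with fine neurites from flatter, darker glia. A few small, process-bearing glia may fool us, but they won't change the pattern.

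Finally, stopping perfusion could shift the temperature, and adding solution could mechanically trigger a calcium transient. Our vehicle coverslips get the same handling, so a disturbance large enough to resemble a clear response would appear there too. Taking the ratio also cancels much of any small change in focus or dye content.

So we expect the two sets of traces to reflect the underlying responses. About half the glial traces will show a clear rise in the 340/380 ratio after lipopolysaccharide, probably with varying onset and shape, while the rest stay near baseline. The neuronal traces will stay essentially flat, like those with vehicle. We should show individual traces and the responding fraction, since averaging all the glia would roughly halve the apparent response.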